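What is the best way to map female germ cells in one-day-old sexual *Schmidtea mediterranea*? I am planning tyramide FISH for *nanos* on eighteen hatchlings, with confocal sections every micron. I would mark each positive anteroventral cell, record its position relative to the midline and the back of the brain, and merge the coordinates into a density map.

That map would give about 60% of its dots to cells that lack detectable *piwi-1* and are probably not germ cells. Costain several day-old hatchlings for *nanos* and *piwi-1*, which labels germ cells and neoblasts. Check that neoblasts at matching depth stain clearly, then judge each channel on its own. Avoid substituting *klf4l*, which would erase nearly half of the female double positives from your picture. If *nanos*-only cells are common, begin by mapping double positives, and plot the others in a separate color as unidentified.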